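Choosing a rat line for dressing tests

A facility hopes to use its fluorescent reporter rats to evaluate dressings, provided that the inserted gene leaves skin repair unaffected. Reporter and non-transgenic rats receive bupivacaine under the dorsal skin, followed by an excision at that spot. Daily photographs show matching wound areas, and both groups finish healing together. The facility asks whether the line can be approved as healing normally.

Approving the line now could pass a poor healer as normal. Bupivacaine at the wound can delay early closure for days and remove the controls' lead without shifting the finishing day, so equal dosing need not cancel out.

Repeat with both lines randomised to saline or bupivacaine, all receiving other veterinarian-approved analgesia. Compare the fraction of wound remaining over days 0–5. A gap under saline that shrinks as the drug slows the controls indicates masking. The evidence comes from mice and is mixed, so this repeat also checks whether it applies to rats.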